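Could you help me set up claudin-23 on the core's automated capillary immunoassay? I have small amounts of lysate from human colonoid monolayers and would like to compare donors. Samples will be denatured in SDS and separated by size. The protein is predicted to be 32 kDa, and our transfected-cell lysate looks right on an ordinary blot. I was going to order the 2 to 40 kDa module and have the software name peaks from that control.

Order the 12 to 230 kDa module instead. Native claudin-23 in colonic cells can run around 130 kDa on gels, probably as an SDS-stable oligomer, so your proposed range could miss it entirely. That value has limited support, and capillary sizing can differ from gels, so establish the position yourself.

1. Begin with one colonoid line, comparing a non-silencing control against two independent knockdowns, or a knockout.
2. View the entire trace and assign the peaks that shrink with depletion, at any size. Confirm loss of junctional staining in sister monolayers. Persistent peaks are probably nonspecific if depletion worked.
3. Include claudin-null cells expressing individual claudins to check antibody specificity in this format, but don't let them set the peak window.
4. Harvest all donors at matched confluence and differentiation, since maturation raises claudin-23, and integrate the validated peaks.
5. Record apparent sizes with the lysis, reductant and heating settings.

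A depleted peak at around four times the monomer mass would be consistent with an oligomer, though its composition would remain unknown.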